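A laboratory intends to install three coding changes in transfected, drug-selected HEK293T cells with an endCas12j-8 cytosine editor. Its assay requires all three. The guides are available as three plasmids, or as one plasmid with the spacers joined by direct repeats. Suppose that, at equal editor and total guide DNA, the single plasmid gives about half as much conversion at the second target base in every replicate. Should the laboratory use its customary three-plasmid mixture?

The telling detail is a repeatable shortfall at a required base under matched conditions. Ordinarily, a bare array is the starting design in this system. Although Cas12j needs RuvC to process arrays in vitro, these RuvC-dead editors edit three sites in HEK293T cells without tRNAs or ribozymes, so rejecting the array on biochemical grounds would be a mistake. Here the objection rests on a measurement in the laboratory's own cells, where the array costs efficiency at a base the assay depends on. The laboratory should proceed with its three separate guides.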